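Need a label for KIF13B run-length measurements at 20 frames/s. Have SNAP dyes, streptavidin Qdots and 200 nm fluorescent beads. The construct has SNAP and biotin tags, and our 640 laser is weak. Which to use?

Use the streptavidin Qdots. They are bright at 50 ms exposures, barely bleach, and excite well at 488 or 405 nm, so your weak 640 doesn't matter. The main risk is several motors sharing a dot and inflating run lengths.

1. Choose Qdot 655 or whichever matches your emission filter, and check that the filter set passes it with blue excitation.
2. Mix motor with a five- to tenfold molar excess of dots, say 10 nM and 100 nM, for 15 minutes on ice. Remove any free biotin from the prep beforehand.
3. Dilute to roughly 0.1 to 1 nM dots in motility buffer with 1 to 2 mM MgATP and 0.5 mg/ml casein. Attach microtubules with anti-tubulin antibody, since a biotinylated surface captures the dots.
4. Let your tracker bridge two or three dark frames so blinking doesn't split runs.
5. Repeat with threefold less motor per dot. An unchanged run length supports single motors.

The best alternative is a SNAP dye such as JF549 or TMR, if you have a good 532 or 561 nm line. Choose it if the dots stick or cluster, or you need a minimal label, and use an oxygen scavenger with Trolox and correct for bleaching. Save the 200 nm beads for trapping, since their size makes single-motor loading harder to ensure.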